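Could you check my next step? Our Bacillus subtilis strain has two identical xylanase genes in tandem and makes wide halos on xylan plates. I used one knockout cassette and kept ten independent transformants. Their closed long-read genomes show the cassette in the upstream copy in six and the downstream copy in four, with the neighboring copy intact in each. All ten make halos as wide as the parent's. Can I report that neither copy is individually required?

Most people would compare each mutant group with the parent and report the result, and that is right here. Unchanged phenotypes mislead when a cassette is recovered in only one copy, leaving the other untested. Your genomes show that each copy has been disrupted in several independent clones while its neighbor survived. Go ahead and plot halo widths for both groups beside the parent, and report that either copy is dispensable at this assay's resolution. A double knockout would tell you whether the halos depend on the pair at all.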